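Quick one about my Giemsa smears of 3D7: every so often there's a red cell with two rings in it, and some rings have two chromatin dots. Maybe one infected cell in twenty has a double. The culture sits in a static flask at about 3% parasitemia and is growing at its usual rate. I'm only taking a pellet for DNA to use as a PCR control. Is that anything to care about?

No, both are normal for P. falciparum, so go ahead and take your pellet. Two chromatin dots are a classic feature of its rings, and two rings in one cell just mean that two merozoites invaded it. That is common in static flasks, where merozoites land on the nearest cells, and one in twenty is unremarkable. Neither affects the DNA as a PCR control.

For a better yield, harvest when most parasites are late trophozoites or schizonts, which contain much more DNA than rings.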